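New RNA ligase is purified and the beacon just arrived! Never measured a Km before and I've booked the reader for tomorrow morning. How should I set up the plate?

Use tomorrow for two runs: find the right enzyme concentration, then vary the substrate. I'm assuming your beacon holds two RNA pieces and lights up when they're joined. Check tonight that the donor has a 5′ phosphate.

Anneal the pieces with beacon at equal concentrations and treat that complex as your substrate. Use RNase-free reagents and 20 µL per well in a black 384-well plate. Without an established buffer, try 50 mM Tris pH 7.5, 5 mM magnesium chloride, 1 mM DTT and 0.5 mM ATP at 25 °C.

First, test threefold enzyme dilutions from 100 to about 0.1 nM against 200 nM substrate. Add enzyme last and read every twenty seconds for twenty minutes. Pick the lowest giving a clear, straight rise. Include enzyme with beacon alone, since nuclease contamination or binding can mimic ligation.

Next, put 11, 22, 45, 75, 110, 150, 190 and 225 nM substrate down the rows. At higher concentrations a beacon's signal may lag, making rates look falsely low, so test yours with extra rows at 300, 600 and 1,200 nM. Use three columns with enzyme, one without, and one driven to completion with excess enzyme. The difference between those last two converts fluorescence into product. Keep enzyme in the rate wells well below the lowest substrate concentration.

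Subtract the blanks, take slopes over the first 10% of conversion and fit them to the Michaelis-Menten equation, excluding high concentrations that lag or slow down. Check any downturn by measuring product on a urea gel before calling it substrate inhibition. If rates never level off, shift the range up (using gel time courses if the beacon lags), and if they're all similar, shift it down.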